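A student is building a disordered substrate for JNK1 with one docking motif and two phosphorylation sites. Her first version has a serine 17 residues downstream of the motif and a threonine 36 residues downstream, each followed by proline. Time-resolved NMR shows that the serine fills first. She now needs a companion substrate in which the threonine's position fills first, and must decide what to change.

Exchange the two acceptors, keeping both sites downstream with matching flanks. Moving the threonine closer will achieve little: between about 13 and 43 residues downstream, order depends mainly on flanking sequence and on serine reacting faster than threonine. Position matters chiefly through orientation, since upstream sites are strongly suppressed. If unequal flanks block reversal, move each acceptor together with its flanks. The evidence comes mainly from one scaffold and laboratories report mixed results, so check both constructs by fitting each site to p(t) = 1 − exp(−kt) and comparing rates.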